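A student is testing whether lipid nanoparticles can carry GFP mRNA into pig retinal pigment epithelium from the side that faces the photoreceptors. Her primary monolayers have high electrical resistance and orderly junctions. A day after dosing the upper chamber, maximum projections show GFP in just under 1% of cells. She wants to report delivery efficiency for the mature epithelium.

**1. Most people would first count green cells in the projection or the highest slices. Why could that mislead?**

Unpolarized cells can rest on a tight sheet without disturbing its resistance or junctions. If they take up particles readily, a few could supply most of this small signal. Projection hides their height, and choosing the highest slices enriches for them.

**2. How should she score the cultures?**

She should label nuclei, ZO-1 and cell borders, take confocal slices at most 1 µm apart and trace the sheet with GFP hidden. In XZ and YZ, each positive is then classed as integrated (sharing the junctional belt), overlying (above it, with cells beneath) or ambiguous. Efficiency is 100 × integrated positives / all integrated cells, with the other classes listed separately.

**3. Would green cells on top rule out apical delivery?**

No. Nanoparticles may truly enter apically, and a cell could leave the sheet afterward. She should compare overlying cell numbers with undosed inserts, fix some cultures sooner and examine apical rinses. Green cells appearing first within the sheet and later above it would suggest extrusion.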